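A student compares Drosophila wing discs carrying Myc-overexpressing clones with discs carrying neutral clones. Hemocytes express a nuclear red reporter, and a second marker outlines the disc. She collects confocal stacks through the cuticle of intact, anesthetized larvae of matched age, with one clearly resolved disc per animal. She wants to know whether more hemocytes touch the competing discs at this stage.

**1. What should she do first?**

She should count every hemocyte touching each disc in her existing stacks, blind to genotype and using one definition of contact. She should follow nuclei through adjacent slices to avoid counting any twice.

**2. When would such counts need a wash calibration, and do hers?**

On dissected discs, washing selects which surface cells remain. Unwashed discs carry a variable loose load, three or four gentle 10-minute washes can reveal recruitment through unequal retention, and harsh washing strips both groups. Labs have had mixed results with this, so anyone dissecting should check with a wash series. Her discs were imaged inside intact larvae, however. Nothing was washed off, and total contact is what she wants to measure, so she needs no such calibration.

**3. How should she compare the groups?**

She should treat each larva as a replicate, plot the counts, and estimate the ratio of means with a confidence interval, for example by negative binomial regression. After checking that disc sizes are comparable, she can report hemocytes in contact per disc.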